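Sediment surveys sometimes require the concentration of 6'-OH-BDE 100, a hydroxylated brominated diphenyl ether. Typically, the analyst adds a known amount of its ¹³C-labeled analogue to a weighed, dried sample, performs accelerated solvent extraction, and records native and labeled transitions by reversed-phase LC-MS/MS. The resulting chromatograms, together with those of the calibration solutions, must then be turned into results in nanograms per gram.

These chromatograms arise from an extraction that promotes conversion of both analyte and label into an unidentified, slightly earlier-eluting OH-pentaBDE. Measuring the parent alone therefore loses signal and can miss detections. Locate both peaks in each injection's labeled trace, and accept only native peaks that coelute with them and show the confirmation transition. For calibrators, blanks and samples, quantify using R = (native parent + product areas)/(labeled parent + product areas). Equal response of the two forms is unverified, and results may remain about twofold low, so measure and report native matrix spike recoveries.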